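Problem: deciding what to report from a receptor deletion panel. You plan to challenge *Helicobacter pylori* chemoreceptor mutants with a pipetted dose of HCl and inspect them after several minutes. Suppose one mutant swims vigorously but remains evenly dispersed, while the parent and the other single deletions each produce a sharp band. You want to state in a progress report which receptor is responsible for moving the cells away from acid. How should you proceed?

**Diagnosis.** That pattern does not identify the escape receptor. Cells lacking TlpB form no band but flee an acid point source within seconds. The dose probably overwhelms the buffer and acidifies the entire chamber before you look. Nor are the other receptors ruled out. Every single knockout flees, while removing TlpA and TlpD together abolishes escape in strain PMSS1.

**Remedy.** Watch the immediate response to a very small, continuous source, and extend the panel to combined deletions.

1. Grow wild type, nonchemotactic ΔcheW, and the single and double knockouts to OD600 0.3 in Brucella broth with 10% fetal bovine serum, at about pH 6.7.
2. Transfer 270 µl of motile culture into a grease ring on a glass-bottom dish held at 37°C.
3. Back-fill a microinjection needle with 100 mM HCl. Use 30 hPa initially, which gives about 0.37 picoliters per minute through a Femtotip II.
4. Capture phase-contrast video at 30 frames per second, covering 4–10 seconds before the needle enters and 10–30 seconds afterward. Make three to five movies for each strain.
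5. Tally swimming tracks in blocks of six frames and normalize them to the pre-insertion tally. Responders mostly clear the field in about 10 seconds, whereas ΔcheW cells stay.
6. For a receptor mutant that stays, exclude a general steering fault by delivering 50 mM HCl with 5 mM urea in urea-depleted medium. Urea attracts the cells. Wild type stops short of the tip, while acid-blind cells that retain the urea receptor TlpB approach with no clear zone.

**What to report.** Expect the bandless single mutant to flee, and list it as able to escape. Expect the TlpA and TlpD double knockout to keep swimming near the tip while wild type leaves. If it does so and still approaches urea, report that pair as the redundant receptors for immediate acid escape.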